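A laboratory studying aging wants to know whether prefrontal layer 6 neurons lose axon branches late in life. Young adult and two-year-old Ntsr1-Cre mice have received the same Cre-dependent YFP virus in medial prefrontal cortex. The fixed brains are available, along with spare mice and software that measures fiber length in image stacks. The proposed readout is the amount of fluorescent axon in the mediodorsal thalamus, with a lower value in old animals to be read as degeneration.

Consider how fluorescent axon gets into a target. Let N(c) be the number of labeled neurons of class c, and a(c,t) the average axon density each contributes to target t. Then, approximately:

D(t) = sum over classes of N(c) × a(c,t).

The aging question concerns a, but the microscope measures D. Low thalamic density could therefore mean smaller arbors, fewer labeled cells, or a different labeled class.

The obvious analysis assumes that the Cre line fixes the class, as it does in motor cortex. Prefrontally, however, GN220 can label a few layer 5a cells with dense accumbens projections and leave layer 6 empty. A line listed as GN209 labels predominantly layer 6 corticothalamic cells and scattered layer 5 cells. Results conflict across labs, rest on few animals, and have not been shown to depend on founder. Each term must therefore be checked, at both ages.

1. Confirm from colony records that both age groups belong to the same founder line, and note which.
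2. Test the virus in motor cortex of spare mice. Normal layer 6 labeling argues against a reagent fault.
3. Immunostain YFP, because missed cell bodies lower N and missed fibers lower D.
4. Determine N by layer. Use calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Cells between the first two bands are in layer 5a.
5. Find the targets by sampling the whole brain every 300 micrometers. Include thalamus and accumbens, outlining the latter with calbindin.
6. Calculate D as axon length divided by imaged volume. Compare targets as ratios within each mouse, which cancels overall labeling efficiency but not changes in class mixture.
7. Confirm the projection class with a retrograde tracer.

Compare ages only if both groups contain comparable labeled layer 6 populations, allowing for cell number. Otherwise, a faint thalamus cannot be read as degeneration.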